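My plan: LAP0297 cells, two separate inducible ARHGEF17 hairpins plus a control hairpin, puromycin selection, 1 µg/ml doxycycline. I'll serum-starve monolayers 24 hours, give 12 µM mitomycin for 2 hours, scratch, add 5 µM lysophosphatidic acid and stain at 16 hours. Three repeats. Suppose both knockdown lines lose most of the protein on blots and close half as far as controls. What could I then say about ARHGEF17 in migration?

I could say that ARHGEF17 is needed for efficient migration of LAP0297 cells in the presence of lysophosphatidic acid, with depletion roughly halving wound closure over 16 hours.

Could the hairpins be slowing the cells by silencing something else? With only one, that would be a serious possibility. Two separate sequences should have different unintended targets, though, so both would have to hit other migration genes by chance and produce a similar defect. Since both also remove most of the intended protein, ARHGEF17 loss is much the likelier explanation. The control hairpin, given the same treatment, accounts for doxycycline, selection and hairpin expression in general.

Serum starvation and mitomycin suppress division in all three lines, so the difference in closure should reflect movement. The remaining closure could come from residual ARHGEF17 or from other exchange factors.

With that result across three repeats, I would write: "Depletion of ARHGEF17 with either of two independent hairpins reduced migration of lysophosphatidic acid-treated LAP0297 cells by about 50%."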